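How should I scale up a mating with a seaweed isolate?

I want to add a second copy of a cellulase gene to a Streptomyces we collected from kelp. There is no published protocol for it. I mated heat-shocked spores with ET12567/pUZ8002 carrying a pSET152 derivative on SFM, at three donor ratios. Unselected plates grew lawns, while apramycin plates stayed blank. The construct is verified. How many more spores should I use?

Change the agar before adding spores. Those lawns show that SFM supports growth, but a medium can do that and still give no exconjugants at any ratio.

Split your next mating between SFM and casein starch agar, each containing 10 mM MgCl₂. For a liter of the latter, use 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar, adjusted to pH 7. This can turn blank plates into productive ones. It isn't established across the genus, which is why you keep SFM for comparison.

Try S17-1 on both media too. Your nonmethylating donor helps if the isolate restricts methylated DNA. Otherwise, sticking with it may cost you a factor of ten or more.

Overlay after 14–20 hours at 30 °C, and wait ten days or longer. Pick creamy, glossy colonies even if they look like contaminants, since added salts can reversibly stop exconjugants sporulating. Streak them under selection without extra magnesium or calcium. A plasmid-free donor should give nothing, and true integrants should show both junctions by PCR, with the empty attachment site gone.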